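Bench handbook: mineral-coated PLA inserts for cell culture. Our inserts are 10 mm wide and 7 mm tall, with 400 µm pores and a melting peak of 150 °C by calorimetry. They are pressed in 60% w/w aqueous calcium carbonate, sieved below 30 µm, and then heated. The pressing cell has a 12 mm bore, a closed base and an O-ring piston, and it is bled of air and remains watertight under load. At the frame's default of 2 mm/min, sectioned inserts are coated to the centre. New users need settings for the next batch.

Most people would start with the default speed, and here that is right. Slow pressing causes trouble in moulds that let water out, probably because concentrated slurry thickens before it enters the pores. Those moulds call for about 100–200 mm/min. This cell is watertight, so the slurry keeps its water however long the stroke takes.

1. Weigh the dry insert and measure its pores, because the final checks need starting values.
2. Compress a spare and choose a force below yield, to avoid deforming the inserts. Nominal pressure is force divided by bore area, so 1200 N here is roughly 10 MPa.
3. Add the insert and about 1 mL of freshly mixed slurry. Bleed and close the cell, since trapped air obstructs filling.
4. Press at 2 mm/min to the chosen force and stop. Load climbs steeply in a closed, liquid-filled cell, so this pace also limits overshoot.
5. Unload, open the cell and let the contents dry, because water must not be heated in the closed cell. Leave the surrounding powder in place to support the struts as they soften.
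6. Heat the insert in its powder at 155 °C for 45 minutes to embed the particles. Use a timer, since an hour can narrow the pores below 300 µm.
7. Cool, sonicate in water for 30 minutes and dry, so that loose powder and moisture are not counted as coating.
8. Divide the mass gained by the final mass to obtain the coating fraction. Estimate thickness as half the reduction in pore width.
9. Section one insert and threshold its electron micrographs to estimate coverage, because weighing cannot show where the mineral lies. Compare it with earlier batches from this cell, as figures for draining moulds may not apply.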